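A step that helps in moderation can defeat its purpose when intensified. Detergent is customarily used to free nuclei from tissue, but frozen shrimp digestive gland releases them simply on thawing in buffer. Added detergent can ruin them, probably by attacking nuclei already exposed. The poor yield resembles incomplete release, so, as often happens past an optimum, the symptom invites more of what caused it.

Consider a case from microbiology.

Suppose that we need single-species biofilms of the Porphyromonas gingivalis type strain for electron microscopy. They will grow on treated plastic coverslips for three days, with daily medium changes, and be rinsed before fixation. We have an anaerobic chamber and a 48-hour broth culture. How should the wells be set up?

The number of cells to add is open, and slow growth tempts us to be lavish. Yet any strong input may overshoot. Inoculum corresponds to detergent, and attached biomass to intact nuclei. A heavy start could leave nothing to image, and then be misread as too light. The resemblance is only one of pattern, and whereas detergent can be omitted, the right number of cells must be learned by experience.

That experience, though limited, is that denser P. gingivalis inocula give less biofilm and sometimes none, for unknown reasons. Wash the culture once in PBS and seed at an A600 of 0.01 in pre-reduced brain heart infusion with hemin and menadione. For 10 mL, that takes 100 µL of a stock at 1.0. Replace three-quarters of the medium daily, and if cells grow without attaching, lower the inoculum first.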